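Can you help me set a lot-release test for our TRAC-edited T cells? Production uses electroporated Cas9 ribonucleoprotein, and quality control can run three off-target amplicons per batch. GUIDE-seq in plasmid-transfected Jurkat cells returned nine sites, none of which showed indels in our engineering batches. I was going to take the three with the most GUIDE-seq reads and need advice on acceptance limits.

Establish which sites your process edits before setting limits. Jurkat hits can all stay negative while sites missed there are edited in primary T cells, so your test could pass every batch without seeing real off-target edits. Predict sites genome-wide, permitting up to three mismatches in the 19 PAM-proximal bases, and pool them with all nine hits. Deep-sequence that whole set in engineering batches from several donors against matched unedited cells. Choose release amplicons from the sites reproducibly edited there, then base limits on each site's background and biological risk.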